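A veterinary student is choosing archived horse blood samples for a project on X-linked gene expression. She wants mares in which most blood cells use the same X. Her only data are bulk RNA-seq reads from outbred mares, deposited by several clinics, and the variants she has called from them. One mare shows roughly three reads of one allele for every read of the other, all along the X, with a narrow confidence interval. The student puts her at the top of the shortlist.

**Question 1. Has she shown that three quarters of this mare's blood cells use one X?**

No. She has shown only an X-linked allelic imbalance. Some archived samples are imbalanced on autosomes too, even after reference-bias filtering. The cause is unsettled, although pooling, contamination and chimerism are candidates. Equal contributions from an A/B animal and an A/A animal, for example, give 75% A without any skew. A disturbance affecting the whole sample can be both precise and consistent along the X.

**Question 2. What should she calculate?**

She needs three estimates from this one library.

For the X, she corrects mapping bias, requires ten reads per allele and takes each gene's deepest SNP. She drops sites whose reference fraction, averaged over mares, is outside 0.40–0.60. She also removes pseudoautosomal and escape regions, located as megabase bins averaging under about 0.65 in mares provisionally at 0.70 or above. If such mares are scarce, she lowers both cutoffs.

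Given at least ten SNPs, she converts each reference fraction r to x = max(r, 1 − r). She then fits Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood, restricting μ to 0.5–1.

The other two estimates come from identical calling, SNP filtering and fitting on the two autosomes most similar in length to the horse X. Plotting all three against one another for every mare lets her check that ordinary autosomes lie at 0.50–0.60.

**Question 3. Which outcome keeps the mare on the shortlist?**

Both autosomes must be below 0.60. Two failures point to a global effect, and even one suggests an allelic effect that might extend to the X. If both pass, μ approximates the share of sampled cells with the same active X. It does not identify the parent, and this empirical screen cannot exclude artifacts confined to the X. Finding mares with almost complete skew would require DNA genotypes, since their heterozygous sites look homozygous in RNA.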